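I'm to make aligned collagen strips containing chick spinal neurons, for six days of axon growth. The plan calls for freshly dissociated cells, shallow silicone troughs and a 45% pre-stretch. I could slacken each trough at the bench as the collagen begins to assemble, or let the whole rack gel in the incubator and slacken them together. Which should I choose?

The difference is whether I squeeze cells in a fluid or in a solid. Loose fibrils can swivel out of the way, but a finished mesh buckles and probably stresses whatever it encloses.

Doing the rack together would compress my neurons in a finished mesh. Embryonic hippocampal neurons treated that way at 50% look mostly alive at two hours, yet few remain by day 3. For spinal neurons at 45% this is only a suspicion, but I could lose the week and blame my dissection.

I'll release at the bench, since timing probably protects the cells more than trimming the stretch would. Starting from five minutes at room temperature, I'll image labelled collagen to find the earliest release that aligns well, then finish gelation for 30 minutes at 37 °C. On day 3, live/dead staining and a metabolic assay should show whether survival matches unstretched strips.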